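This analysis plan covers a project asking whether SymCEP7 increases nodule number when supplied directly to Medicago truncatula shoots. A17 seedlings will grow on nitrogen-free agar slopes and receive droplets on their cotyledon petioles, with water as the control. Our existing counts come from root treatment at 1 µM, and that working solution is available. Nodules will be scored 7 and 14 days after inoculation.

On petioles, SymCEP7 changes its direction of effect with concentration: 10 pM to 10 nM promotes nodulation, 100 nM has no detectable effect, and 1 µM reduces and delays it. Using our root solution alone would therefore mislead us. We will test tenfold steps from 1 pM to 1 µM, with 10 nM as the positive control. Dosing will begin at inoculation, or 48 hours earlier for any root comparison. Dose will be categorical, with each level tested two-sided against water, because a monotonic fit would conceal the reversal.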